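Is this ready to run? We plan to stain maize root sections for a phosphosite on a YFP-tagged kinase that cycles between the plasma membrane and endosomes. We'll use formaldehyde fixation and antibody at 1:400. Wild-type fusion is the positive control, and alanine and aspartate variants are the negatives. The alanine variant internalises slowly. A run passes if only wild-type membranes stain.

Best answer: Your pass rule assumes that a modified fraction sits wherever the total protein does. When modification accompanies departure, the marked molecules may be scarce at their starting point and short-lived elsewhere. Slow alanine internalisation hints at this, so I suspect that you could discard good runs for having blank membranes.

Wild type may stain only once its phosphorylated pool is trapped, while the aspartate variant may stain unaided, since phosphatases cannot erase its epitope. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If aspartate is recognised and the dephosphorylated and alanine forms are weak or blank, try it as your positive. Check whether brefeldin A traps your kinase in maize. If so, compare treated and untreated roots, scoring membrane and interior separately. A hidden pool should appear as internal staining that follows YFP and is missing from treated negatives.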